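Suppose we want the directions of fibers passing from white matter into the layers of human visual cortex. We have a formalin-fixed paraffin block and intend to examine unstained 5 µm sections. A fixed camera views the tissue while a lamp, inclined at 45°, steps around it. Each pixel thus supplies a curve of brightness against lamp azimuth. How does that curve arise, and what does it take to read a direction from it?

Fibers scatter light mainly perpendicular to themselves, so orientation θ produces peaks at θ ± 90°. Hence θ = (φ₁ + φ₂)/2, modulo 180°, provided both peaks exceed the noise.

Peak height depends on refractive index contrast, which paraffin probably increases. Dewaxing weakens scattering, leaving white matter readable but gray matter lost in noise, and staining compensates only partly. Therefore, scan with the wax still in, setting exposure on that section.

The mechanism is unproven and the evidence slight, so check that cortical directions repeat across adjacent sections.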